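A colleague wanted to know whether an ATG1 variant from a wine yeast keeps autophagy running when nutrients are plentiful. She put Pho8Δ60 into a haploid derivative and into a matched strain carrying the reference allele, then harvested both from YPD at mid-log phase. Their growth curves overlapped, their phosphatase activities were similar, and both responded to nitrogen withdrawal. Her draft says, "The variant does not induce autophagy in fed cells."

On review, that sentence should read "inconclusive" until she has tested arrested cells. Each doubling halves the concentration of previously activated reporter, while assay background persists. Real induction can therefore disappear into the scatter. Overlapping growth curves only mean that the difference is being washed out at a shared rate. Her starved samples had nearly stopped dividing, so they say little about sensitivity during growth.

She should split at least three log-phase cultures per strain at OD600 0.3 and give half of each freshly dissolved hydroxyurea at 200 mM. Synthetic medium is preferable. She should collect 15–20 OD units at zero, four and eight hours, follow OD to verify slowing, and compare activity per milligram of protein. S-phase arrest lets the enzyme build up with TORC1 still on, whereas rapamycin would itself trigger autophagy.

An increase confined to the variant supports induction, and two flat lines would strengthen her original claim. Support for this approach is narrow, so in a wine background she must verify that the treated reference stays at baseline and Sch9 Thr737 remains phosphorylated.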